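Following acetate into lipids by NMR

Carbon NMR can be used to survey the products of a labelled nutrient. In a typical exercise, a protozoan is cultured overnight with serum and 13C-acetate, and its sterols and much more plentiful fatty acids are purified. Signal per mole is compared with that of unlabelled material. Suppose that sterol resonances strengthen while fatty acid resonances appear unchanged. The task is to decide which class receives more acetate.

Divide an independent estimate of incorporated tracer carbon by each pool's total carbon before interpreting the spectra. This predicts excess enrichment. Every unlabelled molecule contributes natural 13C signal, so a tenfold larger pool shows only a tenth of the relative gain from equal incorporation. Unchanged resonances can therefore conceal substantial synthesis. If the prediction approaches the variation among control spectra, feed [1-14C]acetate, which has negligible natural background. Separate the classes, count them and divide their dpm by the medium's dpm per nmol of acetate. Compare these retained amounts to rank the classes.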